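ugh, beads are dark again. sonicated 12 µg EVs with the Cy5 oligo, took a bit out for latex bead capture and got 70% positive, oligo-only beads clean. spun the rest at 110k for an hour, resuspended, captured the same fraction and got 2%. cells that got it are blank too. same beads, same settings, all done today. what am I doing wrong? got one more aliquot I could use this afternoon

Most likely you're losing the EVs in the spin. At 12 µg the pellet is invisible and easily aspirated or left on the tube. Alternatively, the oligo was loosely attached and washed off, which clean oligo-only beads don't exclude.

This afternoon, skip cleanup. Load in about 20 µL of serum-free medium, check a little on beads and put the rest straight on cells. Give control wells the same total oligo, sonicated without EVs. Wash cells after four hours and subtract the control fluorescence. The EV-dependent excess may be modest and doesn't prove cytosolic delivery.

Meanwhile, stain the dark beads and pre-spin beads for CD9 or CD63, avoiding the Cy5 channel. Lost marker means lost EVs, while retained marker means lost oligo, and I'd then try a cholesterol-tagged one. If you kept the supernatant, capture from that too.

If free oligo swamps the signal, scale up next time and use a small size-exclusion column, or a BSA-blocked 100 kDa filter without letting it run dry. Use low-bind tubes, save every fraction, process oligo alone alongside and compare beads before and after.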